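A microbiologist would naturally assume that the slimiest E. coli colony has the busiest capsule genes. But a much drier-looking strain can be far more active, probably because it keeps its sugary coat attached, and slime comes from what is released.

Biochemists meet something similar in AirID, an enzyme that tags neighboring proteins with biotin. Checked by whether it tags itself, it appears dead even when it works, perhaps because its own surface lacks reachable attachment sites.

Either test overlooks activity that doesn't meet a second, incidental condition.

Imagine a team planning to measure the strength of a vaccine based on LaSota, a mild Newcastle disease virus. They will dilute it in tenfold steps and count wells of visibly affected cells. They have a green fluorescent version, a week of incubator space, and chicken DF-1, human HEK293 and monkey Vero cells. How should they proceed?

Their second condition is that infected cells must look infected. Otherwise, like the dry colony or untagged enzyme, potent vaccine will seem weak.

Which cells oblige can only be learned by testing, and the evidence so far is limited. Chicken cells seem the obvious choice, but DF-1 may show nothing. HEK293 can look adequate with the fluorescent version yet offer only scattered rounded cells with a vaccine. The team should start with adherent Vero in serum-free VP-SFM medium, adding glutamine and 1 µg/mL TPCK-trypsin. On days 4 and 7, they should count wells with clumps or a broken cell layer, using the real vaccine as their positive control.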